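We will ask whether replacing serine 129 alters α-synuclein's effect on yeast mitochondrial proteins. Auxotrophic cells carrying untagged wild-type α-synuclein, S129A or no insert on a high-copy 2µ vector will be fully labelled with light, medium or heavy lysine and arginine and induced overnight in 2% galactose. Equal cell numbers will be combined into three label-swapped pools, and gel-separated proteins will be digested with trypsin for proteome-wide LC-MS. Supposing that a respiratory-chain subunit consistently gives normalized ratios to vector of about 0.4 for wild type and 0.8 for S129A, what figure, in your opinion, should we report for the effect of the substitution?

In triple SILAC, the three strains are mixed before fractionation and digestion, so each peptide's light, medium and heavy forms share all subsequent losses. Ratios to the same vector channel can therefore be divided to compare the variants directly, while label swaps guard against isotope-related bias.

Because 2µ copy number varies, a milder effect of S129A could reflect less α-synuclein. That would require a consistent difference between constructs sharing a vector and promoter, and this experiment already measures it. α-Synuclein is rich in lysine and yields several labelled tryptic peptides common to both variants, with residue 129 confined to the C-terminal peptide. Their ratios give the relative dose in the very same pools, so neither a tag nor another experiment is needed.

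Report a twofold higher abundance of the subunit with S129A than with wild type (0.8/0.4, or a log2 ratio of +1), with an interval from the three pools and the α-synuclein ratio alongside. Relative to vector, the substitution lessens the depletion from about 60% to about 20%.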